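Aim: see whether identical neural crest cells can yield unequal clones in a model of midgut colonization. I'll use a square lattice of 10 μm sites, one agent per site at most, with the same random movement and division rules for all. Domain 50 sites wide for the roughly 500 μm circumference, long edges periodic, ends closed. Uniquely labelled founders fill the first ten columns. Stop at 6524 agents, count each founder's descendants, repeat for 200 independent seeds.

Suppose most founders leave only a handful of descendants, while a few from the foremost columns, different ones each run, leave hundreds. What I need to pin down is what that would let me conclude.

Your counts respond to how often a lineage attempts division beside an empty site. Since all agents share the same rules, no hidden difference in ability can contribute, but two other things could shape the signal.

Random division alone produces unequal clones. Your 500 founders average about 13 agents each at the stopping point. Without competition for space, sizes would be roughly geometric, with a median near nine and the largest typically around 70 to 100. Several clones of hundreds in run after run, with most others tiny, lie well beyond that.

Starting position also matters, because rear founders are boxed in from the outset. That explains many small clones, but if position fixed the outcome, founders within a column would fare alike. Your periodic boundary makes them equivalent, so changing winners show that chance selects among those near the front.

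You could conclude that identical rules are sufficient to produce highly unequal clones in this model: a forward position provides the opportunity, and early luck compounds as descendants hold the front. Plotting clone sizes by starting column will display both contributions. The degree of inequality is specific to your movement and division rates, geometry and stopping point. Real crest cells may still differ intrinsically, but unequal clones alone would not demonstrate it.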